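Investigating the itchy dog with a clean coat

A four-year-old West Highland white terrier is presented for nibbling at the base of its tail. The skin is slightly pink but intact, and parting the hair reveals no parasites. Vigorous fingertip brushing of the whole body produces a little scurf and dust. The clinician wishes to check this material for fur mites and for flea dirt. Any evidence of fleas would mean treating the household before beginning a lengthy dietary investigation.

The customary approach is to mount everything in liquid paraffin, but one or two fragments of flea dirt are easily overlooked in oil. In dogs, microscopy may miss nearly half of detectable cases. Wet paper finds more of these traces, probably because dissolved blood spreads into a visible ring.

Remove hair and any bloody crusts, then halve the debris while it is dry. Scatter one portion on white blotting paper, add three drops of water and leave it to dry for ten minutes. Tap the back to clear the debris, and look for reddish halos. During the wait, mount the second portion in paraffin and scan the entire coverslip at ×40 total magnification, condenser lowered, for mites, eggs and dark red, round or comma-shaped particles.

A single halo or characteristic particle counts as flea dirt, and "not detected" requires two negatives. Recheck the skin for bleeding when only the paper reacts, and collect more material if mites remain suspected. Evidence for the size of paper's advantage is limited, so keep a record of both results.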